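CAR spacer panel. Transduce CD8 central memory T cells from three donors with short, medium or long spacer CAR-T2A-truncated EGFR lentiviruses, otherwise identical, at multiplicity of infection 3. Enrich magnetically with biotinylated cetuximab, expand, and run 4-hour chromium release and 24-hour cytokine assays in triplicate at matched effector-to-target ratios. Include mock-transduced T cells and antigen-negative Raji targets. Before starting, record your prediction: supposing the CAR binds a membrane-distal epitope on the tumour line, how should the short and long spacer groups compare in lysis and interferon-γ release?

I start with the geometry. A CAR signals well when it holds the T cell and target membranes close enough to exclude bulky phosphatases such as CD45. A membrane-distal epitope is already easy to reach, so a long spacer adds little access while widening the gap and making the connection more flexible. That favours the short spacer.

Could selection on truncated EGFR leave me comparing different amounts of CAR? T2A links production of the two proteins at roughly one to one, but it doesn't guarantee equal folding, trafficking or surface stability. Still, the promoter, binder, signalling domains, multiplicity of infection and enrichment are all shared. To reverse my prediction, the short CAR would probably need a severalfold surface deficit, enough to make receptor number limiting, and nothing here suggests that. I would expect modest differences, which staining with labelled antigen could confirm.

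I also wonder about Fc receptor binding, if the long spacer is derived from IgG. That can cause off-target activation and loss of cells in animals, but it should matter much less in a short coculture of purified T cells and tumour cells. The antigen-negative Raji wells would help reveal any substantial antigen-independent activity, while mock-transduced cells cover background killing.

My recorded prediction is that the short spacer group will show greater specific lysis and release more interferon-γ than the long spacer group, with the medium spacer probably between them. I expect the long spacer cells still to kill above background, and the lysis gap to be clearest at effector-to-target ratios below saturation. The interferon-γ difference should be more pronounced, because cytokine production needs stronger, more sustained signalling than granule release. Absolute values will vary by donor, but the order should hold, with mock cells and Raji targets near background.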